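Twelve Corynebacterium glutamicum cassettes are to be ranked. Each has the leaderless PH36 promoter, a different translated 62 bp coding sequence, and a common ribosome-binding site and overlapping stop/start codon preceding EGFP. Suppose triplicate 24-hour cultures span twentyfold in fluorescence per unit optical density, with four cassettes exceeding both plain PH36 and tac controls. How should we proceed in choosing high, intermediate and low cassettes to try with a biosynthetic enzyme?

Each transcript starts at the same promoter, loads a ribosome at its leaderless start and is translated through the short upstream sequence to the EGFP junction. Replacing EGFP could change RNA folding there and reorder the cassettes. However, upstream ribosomes repeatedly unwind this region, which is why bicistronic designs transfer comparatively well between genes. Residual effects on folding or transcript stability could swap close neighbours but are unlikely to erase a twentyfold span.

The EGFP must then fold, mature and persist until measurement. Because the upstream peptide is released separately, every cassette makes the same protein, so losses should be broadly similar. Oxygen limitation or aggregation might compress the top of the range, but is unlikely to reverse widely separated levels.

The sensible course is to use the ranking directly. Choose one or two of the four cassettes that beat both controls, one near the geometric middle at roughly four to five times the lowest, and one low cassette clearly above background. Keep the ribosome-binding site and stop/start overlap intact when inserting the enzyme. The broad expression order should carry over. Compare enzyme activity, product titre and growth to make the final choice, since the highest expression need not give the most product.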